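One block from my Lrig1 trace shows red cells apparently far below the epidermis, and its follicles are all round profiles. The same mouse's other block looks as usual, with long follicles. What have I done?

You've almost certainly embedded or cut that block at the wrong angle. Follicles look long when the section runs along them, and round or oval when it cuts across them. An oblique cut also stretches the thin upper dermis across more of the section, so superficial red cells can appear far below the epidermis. With the other block looking normal, there's no reason to doubt the mouse or the induction.

To confirm it, compare the two at low power with DAPI or H&E. If the epidermis and dermis look unusually broad, the skin was tilted or curled in the mould. If the layers have their usual thickness, you probably cut across the body axis instead of head to tail, which also gives round follicles. In that case, see whether the deep red cells hug those profiles. Sheath, papilla and arrector pili cells are expected in an upper dermal trace, and can look like stray deep fibroblasts when the rest of the follicle is out of plane.

For a slight tilt, adjust the chuck and take test sections until you see a thin epidermis, long follicles, fat and panniculus muscle in order. For a larger error, remount a frozen block on the correct face with fresh OCT, keeping the tissue frozen, or melt and re-embed a paraffin one. Stand the skin on edge so that the section runs along the direction of hair growth. If there's too little left, use the good block and leave this one out of depth measurements, applying the same rule to every sample. Only revisit the biology if deep cells persist between follicles in well-oriented sections.

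Next time, flatten the skin dermis down on filter paper before fixing, and trim it into a rectangle with the long side running head to tail. That shape tells you which edge to cut even after you can no longer see which way the hair lies.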